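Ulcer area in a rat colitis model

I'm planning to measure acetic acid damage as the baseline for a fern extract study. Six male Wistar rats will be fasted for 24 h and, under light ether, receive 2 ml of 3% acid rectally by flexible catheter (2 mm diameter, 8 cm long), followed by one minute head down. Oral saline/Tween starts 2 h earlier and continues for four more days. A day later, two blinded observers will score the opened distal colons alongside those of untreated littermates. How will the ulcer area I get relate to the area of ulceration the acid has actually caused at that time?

Let's ask what else could put an ulcer on that colon. We insert a catheter and instil fluid, and the untreated littermates get neither, so any mechanical injury would be credited to the acid. To matter, it would have to cover an appreciable fraction of the acid lesion. A flexible 2 mm tube is much narrower than a faecal pellet, and 2 ml given gently causes only brief distension. We might get an occasional scrape of a few square millimetres, but with the mucosa repairing quickly, that should be gone about five days later. Acid at 3% typically leaves much larger, deeper lesions, roughly tens to hundreds of square millimetres. A saline-instilled group would document the difference, but is unlikely to change our figure.

We might also worry about healing before scoring. That will make the area smaller than at its peak, but we are asking about the ulceration present on the day of collection, so it introduces no error.

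We should therefore expect our measured area to match the acid-induced gross ulceration at that time closely, within ordinary scoring error, with a negligible contribution from handling. It is a suitable vehicle baseline for extract-treated rats dosed and scored on the same schedule.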